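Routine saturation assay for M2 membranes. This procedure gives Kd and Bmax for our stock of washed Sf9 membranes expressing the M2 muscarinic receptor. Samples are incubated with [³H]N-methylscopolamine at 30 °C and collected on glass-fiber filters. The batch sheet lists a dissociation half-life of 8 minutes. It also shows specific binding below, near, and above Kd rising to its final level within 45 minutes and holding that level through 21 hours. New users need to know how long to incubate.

Incubate for one hour, which comfortably covers the usual five dissociation half-lives.

1. Confirm that your aliquot matches the batch sheet, because timing depends on the preparation. When this receptor is solubilized from Sf9 cells in digitonin, binding peaks at about 20 minutes and then falls for hours, so it needs about 15 hours. These membranes reach a level and hold it overnight, so there is no overshoot to wait out.
2. Prepare radioligand concentrations from about one tenth of Kd to ten times Kd, so that the curve defines both affinity and capacity. Include matching tubes with excess atropine to measure nonspecific binding.
3. Keep bound radioligand below about 10% of that added, so that the added concentration approximates the free concentration.
4. Hold the tubes at 30 °C for 60 minutes. Five half-lives take 40 minutes and bring even the lowest concentration to about 97% of equilibrium.
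5. Filter and wash quickly with cold buffer to limit dissociation.
6. Fit specific binding to B = Bmax·L/(Kd + L), where L is free radioligand. Report the results as equilibrium values, since the recorded time course supports that reading.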